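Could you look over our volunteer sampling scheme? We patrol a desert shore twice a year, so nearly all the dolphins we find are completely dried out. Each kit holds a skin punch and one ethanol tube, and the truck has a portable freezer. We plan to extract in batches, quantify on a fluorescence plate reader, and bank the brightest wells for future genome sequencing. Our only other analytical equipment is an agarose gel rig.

Add a scalpel and freezer bags to each kit, because frozen muscle may be your best source of long DNA. In mummified dolphins it can be less broken than either skin or muscle kept in ethanol. Skin will probably light up your plate, but short fragments bind dye too, so brightness cannot rank integrity.

1. Have volunteers cut deep into the back, behind and below the dorsal fin. Ask for several extractions' worth, as a hedge against muscle's small, uneven yields.
2. Put the bagged muscle straight into the truck freezer at −20 °C, with no preservative.
3. Keep the skin punch, stored in 96% ethanol.
4. Run similar DNA masses from both tissues beside a ladder on your gel. Favor extracts whose DNA stays high in the lane over those that smear toward the bottom.
5. Use the plate reader to confirm that you have enough, and order a little sequencing to check that the DNA is not mostly microbial.

The muscle advantage has not appeared in every lab, so let paired lanes from your first patrol decide the permanent protocol.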